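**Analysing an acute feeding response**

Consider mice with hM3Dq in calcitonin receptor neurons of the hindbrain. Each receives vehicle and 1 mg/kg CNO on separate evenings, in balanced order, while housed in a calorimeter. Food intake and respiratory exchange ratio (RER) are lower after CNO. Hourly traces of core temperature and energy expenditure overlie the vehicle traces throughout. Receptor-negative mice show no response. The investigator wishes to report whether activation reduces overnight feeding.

The ordinary paired analysis is appropriate. A dose of 1 mg/kg misleads when it drives brainstem neurons hard enough to cause torpor-like suppression, and it must then be titrated towards 0.03 mg/kg. That state involves cooling and reduced expenditure, and these mice show neither at any hour, so the dose can stand. Subtract each animal's vehicle intake from its CNO intake, give the mean difference with a confidence interval, and compare it with the difference in controls. Report that activation reduces feeding, with an accompanying fall in RER.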